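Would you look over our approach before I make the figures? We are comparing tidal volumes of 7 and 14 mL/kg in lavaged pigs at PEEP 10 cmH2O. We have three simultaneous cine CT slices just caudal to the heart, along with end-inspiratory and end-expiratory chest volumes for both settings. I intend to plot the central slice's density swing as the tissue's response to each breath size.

That plot would probably understate both responses, especially where movement is greater. Porcine lung here grows denser towards the hila, at approximately 3 HU/mm, so inflation shifts denser tissue into your slice and offsets part of the fall.

For each tidal volume, regress inspiratory density on cranial slice position, excluding large vessels and bronchi, to get g. Confirm its sign, since results vary among labs. Register the volumes deformably for mean caudal displacement d. Plot (inspiration − expiration) − g × d beside the raw change, labelling it an unvalidated estimate.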